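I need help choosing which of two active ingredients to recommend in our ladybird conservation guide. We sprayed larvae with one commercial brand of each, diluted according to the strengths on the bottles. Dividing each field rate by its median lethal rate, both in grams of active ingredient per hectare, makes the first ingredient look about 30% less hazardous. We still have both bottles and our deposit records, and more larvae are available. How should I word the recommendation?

Hold the ranking until you know what those bottles contain. One running a fifth weak and the other a fifth strong could produce your entire gap. Such discrepancies occur, though their prevalence is unclear.

Have both products assayed in triplicate by chromatography, and provisionally multiply each lethal rate by measured ÷ labelled content. Confirm with a run in which you analyse the spray solutions, taking exposure as measured g/L × measured L/ha deposited. Refit the curves and recompute both ratios. Favour one ingredient only if its advantage still exceeds the uncertainty.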